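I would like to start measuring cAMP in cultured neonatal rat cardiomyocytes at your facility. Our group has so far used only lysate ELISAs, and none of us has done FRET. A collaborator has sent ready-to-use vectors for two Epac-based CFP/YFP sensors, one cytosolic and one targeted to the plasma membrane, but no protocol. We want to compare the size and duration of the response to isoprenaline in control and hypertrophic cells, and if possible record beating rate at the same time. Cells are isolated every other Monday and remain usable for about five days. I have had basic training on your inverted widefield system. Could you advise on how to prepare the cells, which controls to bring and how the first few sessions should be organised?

Start with the cytosolic sensor in control cells. Plate on laminin-coated glass on Monday, transduce on Tuesday (try MOI 10 to 100 if adenoviral, or lipofect plasmids), and image on Thursday and Friday.

Use session one to set up CFP excitation with simultaneous CFP/YFP detection, ideally through an emission splitter, so contraction largely cancels. Bring untransduced, CFP-only and YFP-only cells for corrections.

At 37 °C, record CFP/YFP, which usually rises with cAMP, every five seconds. After two minutes of baseline, add vehicle or 10 nM isoprenaline for ten minutes, then 25 µM forskolin with 100 µM IBMX for normalisation. Interleave red transmitted-light bursts at 30 frames per second for beating.

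Then compare peak and half-decay time with both sensors across at least three isolations. For hypertrophy, use 50 µM phenylephrine for 48 hours serum-free, washing out before imaging. Excess sensor may buffer cAMP, so use cells of similar, modest brightness in both groups, and check that their beating response matches that of untransduced cells.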